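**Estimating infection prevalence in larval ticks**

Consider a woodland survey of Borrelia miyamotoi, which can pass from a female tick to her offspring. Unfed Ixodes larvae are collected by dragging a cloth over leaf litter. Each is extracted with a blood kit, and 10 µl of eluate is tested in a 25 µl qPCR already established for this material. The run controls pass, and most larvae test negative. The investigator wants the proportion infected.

A hasty decision to reject these negatives as inhibited would waste extract, and repeating the survey with less template could miss lightly infected larvae.

That suspicion belongs to ticks removed from animals. Their extracts can block amplification at 5–10 µl per reaction, even if the ticks look flat and a blood kit was used. Since the block is complete in some extracts and depends on the target, normal curves in other wells do not exclude it. Such surveys call for about 2 µl per 25 µl, validated by finding no spike failures for any target among 40–50 negative extracts.

The larvae here were collected unfed from the ground. Larvae are the first stage after hatching, so these have yet to take a meal from any host, and the reason for reducing the volume is absent. Keep the 10 µl results, divide the positives by the number tested, and report a confidence interval. Experience with inhibition varies among laboratories, and anyone adopting different reagents can confirm the volume with spiked larval extracts.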